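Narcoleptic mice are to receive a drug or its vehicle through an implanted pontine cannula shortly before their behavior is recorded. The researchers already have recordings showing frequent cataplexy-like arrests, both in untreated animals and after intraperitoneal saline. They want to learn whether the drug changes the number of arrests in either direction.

**How do the control counts arise?** Observers tally spontaneous arrests in animals that have undergone both implantation and infusion. Together these can eliminate about 95% of arrests, a loss that intraperitoneal saline does not produce.

**What rate belongs in the plan?** Multiply the unoperated count by 0.05, and try 0.02 and 0.10 too. Support for this figure is limited, so verify it in vehicle-infused pilot mice.

**Which effects will be visible?** With under one arrest per three hours, large increases can stand out, but decreases are nearly undetectable.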